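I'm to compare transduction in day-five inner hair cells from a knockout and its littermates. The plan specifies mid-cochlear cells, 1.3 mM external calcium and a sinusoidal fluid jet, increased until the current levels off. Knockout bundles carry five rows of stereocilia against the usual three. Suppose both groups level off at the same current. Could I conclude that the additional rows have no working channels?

That inference treats a plateau as a complete count. But a response can also stop growing because the input couples badly to part of the system, and further input does harm as fast as it adds signal.

Here the jet may move the five-row bundle poorly, probably leaving some rows barely stimulated, while the littermate bundle saturates. A knockout with more current could thus look normal, and I would be calling working rows silent. Equal plateaus wouldn't justify that.

Nor can I settle it with a bigger sinusoid, which may separate the rows before all their channels open. I'll stay at a safe amplitude and put an excitatory step between two identical bursts. As starting values, I'll use five cycles at 50 Hz and a 100 ms step at a quarter of peak drive, enlarging the step while the response grows and the bundle stays cohesive. If current was being missed, the second response divided by the first should exceed one in knockouts and stay near one in littermates. Even that wouldn't locate the channels, so I'll report both currents and their ratio without assigning them to rows.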